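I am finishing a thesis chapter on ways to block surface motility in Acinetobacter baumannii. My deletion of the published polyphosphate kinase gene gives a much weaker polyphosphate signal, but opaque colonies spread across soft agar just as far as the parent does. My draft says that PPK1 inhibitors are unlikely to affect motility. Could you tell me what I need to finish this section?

That sentence would dismiss a family on the evidence of one member. This species has two PPK1s. Disrupting PPK1B drains polyphosphate while sparing motility and biofilm, whereas disrupting PPK1A reduces both behaviors with polyphosphate nearly unchanged.

Search your genome by protein similarity and identify the copy you deleted. Measure spreading and polyphosphate in opaque cells lacking each copy, even when polyphosphate looks normal. Complement any defect, or try a double mutant if neither has one. Other groups' findings are mixed, so let this check in your strain decide your wording.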